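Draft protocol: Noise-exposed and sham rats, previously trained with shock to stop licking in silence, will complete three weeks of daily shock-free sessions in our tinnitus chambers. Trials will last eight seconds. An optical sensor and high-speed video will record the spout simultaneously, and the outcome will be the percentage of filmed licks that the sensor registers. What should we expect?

Comments: A response that is no longer punished tends to come back, so silent licking will probably rise in both groups. If you were diagnosing tinnitus against a baseline cutoff, this would make shams positive, and you would need to keep the mild, capped training shock.

That error requires treating a lick as evidence of what the rat hears. You are only asking whether two instruments register the same event, and the rat's reason for licking cannot change that. If the sensor is accurate, its counts should rise in step with the video counts.

1. Synchronise the two recordings.
2. Run the daily sessions without shock, as drafted.
3. Match the records lick by lick, and report the percentage detected.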